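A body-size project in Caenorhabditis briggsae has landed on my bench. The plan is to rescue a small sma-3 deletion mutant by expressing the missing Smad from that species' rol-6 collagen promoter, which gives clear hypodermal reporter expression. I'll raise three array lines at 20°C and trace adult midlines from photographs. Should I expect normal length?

The evidence for this driver is all about location. A long-lived reporter can keep glowing after transcription stops, so it says little about whether a different protein will be there when needed. Collagen promoters turn on and off with each molt, and my Smad might dwindle in the gaps.

That's the proposed, unproven reason why rol-6 can fail to rescue sma-3 in C. elegans. Even there laboratories get differing results with collagen promoters, so for briggsae I have only a suspicion. Still, I shouldn't count on normal length, or any gain, and short worms could mislead me into claiming that this species controls size from another tissue.

I'll make the briggsae elt-3 promoter my first choice, once a reporter confirms that it's hypodermal. Running it beside rol-6 and the native promoter, with an identical cassette, should show whether the preference carries over. I'll score each line against its siblings when all are laying. Any construct that fails alone will then go in with pharyngeally expressed sma-3, and I'll look for length beyond what the pharyngeal construct gives before ruling out the hypodermis.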